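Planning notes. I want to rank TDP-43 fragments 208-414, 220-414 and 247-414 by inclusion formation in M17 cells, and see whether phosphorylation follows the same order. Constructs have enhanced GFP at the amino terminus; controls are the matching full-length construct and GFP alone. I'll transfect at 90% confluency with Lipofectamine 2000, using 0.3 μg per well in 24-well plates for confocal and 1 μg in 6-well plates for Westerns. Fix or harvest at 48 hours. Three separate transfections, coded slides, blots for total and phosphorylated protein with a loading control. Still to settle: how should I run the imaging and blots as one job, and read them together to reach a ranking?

Let's start with what could reorder the fragments. We might worry that GFP itself drives clumping. To spoil the ranking, though, it would have to affect one fragment much more than another. EGFP is soluble and only weakly self-associating, it sits at the same end of every construct, and these fragments all carry TDP-43's aggregation-prone C-terminal region. If GFP alone stays diffuse and the full-length fusion stays mostly nuclear, we have little reason to blame the tag.

Expression matters more, because inclusion formation depends on concentration, and a twofold difference could swap close neighbours. We can handle that by comparing cells within matched ranges of total GFP fluorescence. Our imaging wells also get roughly 1.5 times more DNA per area, which is unlikely to reverse a clear order but is easily matched with about 1.5 μg per six-well.

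Then we have extraction. If we discard the pellet, we could lose much of the phosphorylated protein from the best aggregator. So we keep a whole-cell SDS/urea sample, split the rest into soluble and insoluble fractions, and use phosphatase inhibitors throughout.

For each run, we seed both formats from one suspension, transfect from one master mix per construct, and stop everything at 48 hours. We take unsaturated stacks at fixed settings and score the percentage of GFP-positive cells with inclusions, roughly 200 cells per construct. We blot all constructs together, using anti-pS409/410, whose site they all retain, and anti-GFP for total protein, since truncation can remove TDP-43 epitopes.

We can then go ahead and rank by inclusion frequency at matched expression, with the insoluble share as corroboration. Separately, we rank by phospho-signal over total fusion protein. If the orders agree across runs, phosphorylation tracks inclusion formation, without our having shown cause. Fragments that trade places between runs count as tied.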